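Why might a serum full of good antibodies test negative? Hepatitis E virus can leave cells wrapped in membrane, even when it lacks the protein that normally arranges the wrapping. Antibodies cannot touch the shell beneath, so they appear ineffective. Known positive sera expose the problem by failing too. Any assay with a covered target can confuse exclusion with inactivity in this way.

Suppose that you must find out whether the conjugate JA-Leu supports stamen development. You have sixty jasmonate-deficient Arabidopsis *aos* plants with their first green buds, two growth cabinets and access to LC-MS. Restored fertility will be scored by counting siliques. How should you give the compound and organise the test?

This agent also has a covering to cross, and will be underrated if it cannot.

| Virus assay | Fertility assay |
|---|---|
| Antibody | JA-Leu |
| Viral shell | Responsive anthers |
| Membrane | Probably the closed bud |
| Known positive serum | JA-Ile, the active hormone |

Detergent can strip a virus, but a bud must stay alive, so work on the route instead.

**What to know.** Sprayed JA-Ile hardly ever rescues, although methyl jasmonate does. A JA-Leu negative is unreadable unless identically delivered JA-Ile works, and whole-flower LC-MS is no substitute.

**What to do.** Pilot daily sprays for two weeks on at least six plants each, using 0.1% Tween-20 vehicle, 500 µM JA-Ile and separately housed 440 µM methyl jasmonate. If JA-Ile fails, try the untested option of dosing inside buds. Introduce JA-Leu, beside all three controls, once JA-Ile rescues repeatedly.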